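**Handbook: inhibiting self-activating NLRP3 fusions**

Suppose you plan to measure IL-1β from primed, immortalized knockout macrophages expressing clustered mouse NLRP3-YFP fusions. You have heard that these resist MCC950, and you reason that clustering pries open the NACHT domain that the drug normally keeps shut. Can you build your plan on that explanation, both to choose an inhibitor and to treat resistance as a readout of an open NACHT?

Loosening of NACHT is the likely explanation, but it is unproven. MCC950 might still bind while crowding lets the few drug-free molecules assemble. Resistance therefore cannot report conformation, although the following procedure works either way.

1. For PACT, TDP43 or GOLGB1 fusions, use 0.5–2.5 µM oridonin, 1.56–6.25 µM CY-09 or 0.1–0.5 µM RRx-001. These suppress release where MCC950 does little.
2. For other tags, titrate 0.1–10 µM MCC950 beside oridonin at low and high induction, keeping it if it inhibits, because resistance may not carry over.
3. Include nigericin-stimulated wild type to show that each drug works.
4. Choose doses that spare a trimerized pyrin domain, since its inhibition suggests priming, viability or downstream effects.
5. Dose 30 minutes before LPS and inducer, because later reversal cannot be assumed.
6. Measure IL-1β by ELISA after about 11 hours. Use 100 × treated/vehicle per construct, since outputs differ.
7. Test a Walker A mutant before claiming bypass. Inactivity at similar expression shows that NACHT remains necessary.

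Build the plan on the alternative inhibitors, and present loosening only as the probable cause.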